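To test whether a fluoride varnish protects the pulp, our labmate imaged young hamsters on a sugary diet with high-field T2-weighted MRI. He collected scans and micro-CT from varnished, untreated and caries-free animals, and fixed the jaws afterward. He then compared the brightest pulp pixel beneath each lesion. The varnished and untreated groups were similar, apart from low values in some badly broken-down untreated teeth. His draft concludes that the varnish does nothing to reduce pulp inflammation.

Peak intensity cannot support that conclusion yet. In young rats, healthy horns are already bright, moderate caries looks similar, and worsening inflammation enlarges the bright region with no detectable increase in its maximum. The worst inflammation appears dark, around an exposure. If hamsters behave similarly, his lowest readings could come from his sickest teeth.

Transfer to hamsters is untested here, so he should begin by charting horn signal in his age-matched caries-free animals. After grading lesion depth on micro-CT, he should read consecutive slices blind to treatment and classify teeth as showing horn-only brightness, wider coronal brightness or focal darkness at an exposure. The first class leaves early pulpitis undecided.

For an exploratory number, he can normalize to deep masseter and divide the coronal pulp voxels above a threshold by all coronal pulp voxels. Sound teeth should set the threshold and normal range, and dark zones need a separate tally.

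Before comparing treatments, he should check that other sound teeth score negative and that sections show inflammatory cells where the images predict them.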